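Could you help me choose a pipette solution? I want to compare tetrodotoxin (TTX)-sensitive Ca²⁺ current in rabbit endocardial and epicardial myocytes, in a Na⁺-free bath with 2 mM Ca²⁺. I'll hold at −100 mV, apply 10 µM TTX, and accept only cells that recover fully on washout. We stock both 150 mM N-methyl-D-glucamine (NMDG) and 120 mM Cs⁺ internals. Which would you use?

Most people would worry about rundown posing as block, but your washout criterion covers that. I'd think more about how heavily the supporting cation outweighs your charge carrier, because a tiny effect per ion adds up when the ions are so numerous. Biochemists see something comparable with fatty acid α-dioxygenases, which work well in Tris but poorly in concentrated phosphate, though both are supposedly just buffers.

Of your two cations, Cs⁺ has a second activity. It moves outward through cardiac Na⁺ channels, so TTX subtraction lumps it in with the Ca²⁺ current. In mouse apex it can cancel the whole inward signal. I can only suspect as much in rabbit, but you would risk declaring one layer devoid of a current that is merely smaller.

Take the NMDG, since it is impermeant, and use it for both layers. Check the rest of your stock's recipe: you want 4 mM Mg-ATP, 5 mM EGTA and HCl to pH 7.3, with no sodium ATP, KOH or CsOH. To learn whether rabbit cells are affected, record a few with Cs⁺ too, which should shift their difference curves outward if they are.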